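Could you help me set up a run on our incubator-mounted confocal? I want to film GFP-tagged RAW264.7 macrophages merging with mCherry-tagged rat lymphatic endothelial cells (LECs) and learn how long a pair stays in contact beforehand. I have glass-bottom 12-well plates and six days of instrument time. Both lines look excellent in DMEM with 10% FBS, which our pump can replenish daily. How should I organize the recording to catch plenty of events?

The detail that matters is the 10% FBS in your pump. These cells rarely fuse in serum-rich medium, so you could film all week and catch very little. Expect only a percent or two of LECs to become double-positive at most, against roughly a third after five days without serum.

1. Make low-glucose DMEM with 1% (10 mg/mL) low-endotoxin, fatty-acid-free BSA. Leave out serum and endothelial growth factors.
2. Coat the glass with 0.2% gelatin. Seed 20,000 macrophages and 50,000 LECs per well in 1 mL of DMEM with 5% FBS, adjusting the density so that they touch. The macrophages need no stimulation.
3. After overnight attachment, wash three times with calcium- and magnesium-free DPBS and add the BSA medium. This is day zero, and this change largely determines how many events you catch.
4. Record through day five with the pump off. There is no established feeding schedule, so if the medium acidifies, replace part of it with BSA medium in every serum-free well.
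5. Each day, count live cells and calculate 100 × double-positive cells / all mCherry-positive cells. Trace hybrids backward through the movie to obtain contact times.

Film a 10% FBS well as your negative control. Also include a serum-free well with 10 µM TAK-242, a TLR4 inhibitor, which should remove about three quarters of the signal.

Starved LECs can die, and a macrophage that eats one will show both colors. Accept an event only when both labels fill a cytoplasm containing multiple intact nuclei. Follow survival in starved monocultures, and mix monocultures at the end to measure background.

The support for this approach is limited to mouse myeloid cells with one rat LEC line, so try a plate before your booking. Your contact times will describe stressed cultures and may differ from those in tissue.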